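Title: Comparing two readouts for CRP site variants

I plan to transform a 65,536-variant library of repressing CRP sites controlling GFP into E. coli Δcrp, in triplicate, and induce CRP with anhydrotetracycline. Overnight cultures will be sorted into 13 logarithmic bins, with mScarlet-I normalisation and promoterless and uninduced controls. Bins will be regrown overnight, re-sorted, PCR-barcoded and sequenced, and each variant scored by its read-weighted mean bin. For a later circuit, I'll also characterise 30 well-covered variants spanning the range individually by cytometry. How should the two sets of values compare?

Let's follow one cell. It grows overnight with induced CRP, accumulating GFP according to how well its site represses. CRP needs cAMP, so carbon source and growth phase matter, but all variants share that history. We then dilute the cell and leave it waiting for the sorter. Could it change state? Its CRP activity might, but GFP is stable and a barely growing cell neither makes nor dilutes much. We would need substantial growth during the wait to erase the overnight record, which is unlikely in buffer.

Next, our cell recovers and grows overnight again. Variants may multiply unequally, changing their read counts. However, the site is inherited, so the same induction conditions restore the same expression, and the second sort removes many misplaced cells. To scramble the ranking, growth bias would have to shift a variant's reads by several bins. For well-covered variants concentrated in a few neighbouring bins, we expect much smaller shifts.

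Finally, we turn that cell into a number. Mean bin tracks log fluorescence, with some distortion from unequal sequencing per sorted cell and compression in the end bins. That can bend the relationship, but should barely reorder variants spanning the range.

We should therefore see strong, monotonic agreement, with mean bin roughly linear against log normalised fluorescence and stronger repression giving lower values in both. Close neighbours may swap places and the extremes may flatten. Using the same medium, induction and growth phase, we can use the 30 variants to calibrate bin scores into expression levels for the circuit.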